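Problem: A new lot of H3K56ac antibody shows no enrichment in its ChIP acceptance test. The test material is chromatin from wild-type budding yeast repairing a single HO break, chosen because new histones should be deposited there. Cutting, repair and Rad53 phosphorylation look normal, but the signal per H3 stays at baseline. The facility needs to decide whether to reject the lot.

Likely cause: A good antibody can give this result. Sirtuins apparently deacetylate incoming histones before the mark builds up at the break, even while Rad53 is activated.

Remedy: Prepare fresh test material with sirtuins inhibited.

1. Add 25 mM nicotinamide to half the culture ahead of reassembly and leave it in. Keep the remainder untreated.
2. Monitor cutting, repair and Rad53 in both halves. Harvest before cutting and repeatedly as repaired DNA appears, because enrichment subsides even under treatment.
3. Run both immunoprecipitations on shared chromatin, testing about 0.6 kb from the break and at an intact locus.
4. For each locus separately, compare R = (H3K56ac IP/input)/(H3 IP/input) with its initial value.

Expect a temporary, local increase in the treated half only. This pattern is documented only narrowly, for single-strand annealing, so run a trusted lot alongside. Before rejecting the new lot, check whether its bulk immunoblot signal increases with nicotinamide and disappears in an rtt109 deletion.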